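Biological tools seldom reach every cell that we credit them with reaching, and the cells they miss make real effects look small.

Consider lineage tracing in newborn mice, where a drug turns on a permanent label. Feeding it to the nursing mother marks too few cells, probably because little reaches the pups through milk. The lineage then appears to build less tissue than it does.

Or take mouse hearts shortly after a heart attack. A fluorescent reporter of fibroblast activation misses most activated cells, probably because it trails the protein it represents. Those cells land in the supposedly inactive group and blur the comparison. Both errors come from assuming coverage without counting it.

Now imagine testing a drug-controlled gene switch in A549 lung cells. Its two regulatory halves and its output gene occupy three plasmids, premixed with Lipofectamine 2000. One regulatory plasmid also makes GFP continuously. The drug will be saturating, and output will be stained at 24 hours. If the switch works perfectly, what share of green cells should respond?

Here the transfection is trusted as the milk was, and GFP as the heart reporter was, although this time the misfiled cells are in the positive group. Green cells short of a component cannot respond, so a flawless switch would look unreliable.

Cells take up thousands of plasmid copies, but for unknown reasons only about half of those expressing anything detectably express all three. By calculation, that suggests responses in roughly 65–80% of green cells. More DNA won't close the gap. Put a different, continuously expressed reporter on each plasmid, set each cutoff using a transfection without that plasmid, and judge the switch in cells showing all three colours.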